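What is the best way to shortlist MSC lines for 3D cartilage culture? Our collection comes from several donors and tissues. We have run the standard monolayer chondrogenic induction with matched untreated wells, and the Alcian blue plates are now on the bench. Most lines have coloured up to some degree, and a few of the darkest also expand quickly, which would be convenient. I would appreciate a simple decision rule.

Shortlist only the lines that put blue matrix outside their cells. Induction can make a poor line stain strongly within its cell bodies, so a dark well may yield hardly any cartilage. Absorbance, stained area and per-cell corrections all blend that colour with real deposition, and quick expansion is no guide either.

Have a colleague mask the labels, then inspect wells stained at pH 1 using 10× and 20× objectives, switching between brightfield and phase contrast. Record whether each field's stain is absent, within cells, outside them or both. Leave thick clumps undecided unless matrix shows at the rim.

A line passes when extracellular staining beats its untreated wells repeatedly. Only then ask how much there is: take the share of induced fields with matrix and subtract the untreated share. Regard differences within replicate variation as ties, and list tissue beside each result.

This rule rests on limited, qualitative evidence and may not order lines from one tissue correctly. Test it with safranin O and type II collagen after four weeks in 3D, ideally including one line you turned down.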